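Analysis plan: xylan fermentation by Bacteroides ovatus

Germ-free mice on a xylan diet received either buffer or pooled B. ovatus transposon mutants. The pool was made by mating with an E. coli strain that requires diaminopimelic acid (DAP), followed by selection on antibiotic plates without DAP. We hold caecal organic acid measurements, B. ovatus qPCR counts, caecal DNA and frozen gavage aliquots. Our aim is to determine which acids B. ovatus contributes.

Before comparing groups, we will test for E. coli, since the donor can survive this selection and produce organic acids unseen by B. ovatus qPCR. Gavage aliquots will be plated aerobically, with and without DAP. Whatever grows, caecal DNA will undergo shotgun profiling alongside germ-free samples, extraction blanks and a donor-spiked control. Donor-specific markers and culture will confirm positives. If only B. ovatus is detected, we will report monocolonisation with the detection limit. If the donor is confirmed, we will report both loads and attribute differences to a mixed exposure.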